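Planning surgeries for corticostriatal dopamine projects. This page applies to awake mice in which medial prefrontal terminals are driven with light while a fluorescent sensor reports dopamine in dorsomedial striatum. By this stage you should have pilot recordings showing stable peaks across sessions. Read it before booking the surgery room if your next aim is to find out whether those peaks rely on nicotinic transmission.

1. Choose an optofluid cannula so that drug reaches the recording site directly. Systemic mecamylamine, even at 10 mg/kg, can spare these peaks despite suppressing sensory-evoked dopamine.
2. Record before and after infusing mecamylamine (2 µg/µL, 0.06 µL/min, 10 minutes), because the ratio of the peaks gives the fraction remaining. Expect slightly under half.
3. Repeat with saline on another day to account for fluid effects and rundown.
4. Confirm that evoked acetylcholine persists, because this dose is only lightly validated and may also block NMDA receptors.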